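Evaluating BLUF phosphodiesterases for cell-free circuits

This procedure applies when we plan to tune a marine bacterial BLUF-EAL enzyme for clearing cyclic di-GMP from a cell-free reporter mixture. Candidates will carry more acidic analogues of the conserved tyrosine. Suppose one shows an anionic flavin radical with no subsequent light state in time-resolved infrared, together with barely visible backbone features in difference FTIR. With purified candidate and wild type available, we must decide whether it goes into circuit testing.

1. Keep the candidate on the list for now. A BLUF cyclase, OaPAC, can show this pattern in vitro and still reach almost wild-type efficiency in steady light, for reasons not yet known. For an EAL output domain this is only a risk, but checking costs little beside the laser work.

2. Prepare candidate, wild-type and enzyme-free reactions with saturating cyclic di-GMP, in a buffer that supports wild-type activity. Match the protein concentrations. These controls distinguish an unresponsive candidate from a failed assay or background substrate loss.

3. Hold one set in darkness and another under blue light for the entire reaction, at the same temperature. Give this step the most care. Sustained light can build up a long-lived state too rare to see after a pulse, while the dark set reveals activity that needs no light.

4. Quench samples at several early times and quantify the product, pGpG, by HPLC. The pyrophosphate-coupled assay used for cyclases is unsuitable because this hydrolysis releases no pyrophosphate.

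5. Calculate absolute rates for both sets. Dark hydrolysis would drain the circuit's signal before switching, and a difference spectrum cannot reveal a population common to both conditions.

6. Repeat over a substrate range if activity appears. List kcat and KM individually, since compensating changes disappear in kcat/KM.

7. Collect dark and illuminated flavin absorption spectra. About 20 s at 455 nm and 500 μW is a starting exposure. A small red shift may point to function, but the evidence is sparse even in the cyclase. Check it against the HPLC rates, and borrow no acidity cutoff from OaPAC.

8. Sort by product formation. Log a candidate at blank level, with responsive wild type, as inactive within the assay's limit and conditions. Log one working equally in light and darkness as constitutive. Send one that light stimulates on to circuit testing.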